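A rule fitted to one class carries that class's traits into its predictions for others.

In adult rat sensory cortex, slow waves under anaesthesia change sign about 400 µm down. In two-week-old pups, a deep current source dominates because middle-layer inputs are immature. The adult rule therefore points far too shallow.

Likewise, gene vectors coated with BaEV are dosed using ordinary human cells, which have an efficient entry receptor. For cells carrying only the poor alternative receptor, that dose promises far more delivery than occurs.

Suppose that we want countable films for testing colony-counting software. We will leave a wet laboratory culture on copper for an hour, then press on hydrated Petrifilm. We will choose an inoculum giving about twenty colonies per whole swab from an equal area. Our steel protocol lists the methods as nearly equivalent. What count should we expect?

This equivalence also comes from another class, and will understate any difference.

| Source | New case | What differs |
|---|---|---|
| Adults | Pups | Dominant currents |
| Ordinary cells | Cells lacking a receptor | Entry route |
| Steel | Copper | Probably cell injury |

Predicting twenty or thirty colonies would thus waste a batch on overcrowding.

Expect roughly 2,000–20,000. Contact counts on copper typically run 100–1,000 times above swab counts, probably because injured cells recover on gel but die during swabbing and elution. The ratio varies widely, so test tenfold inoculum dilutions by contact sampling on your own copper product, and choose from those films.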